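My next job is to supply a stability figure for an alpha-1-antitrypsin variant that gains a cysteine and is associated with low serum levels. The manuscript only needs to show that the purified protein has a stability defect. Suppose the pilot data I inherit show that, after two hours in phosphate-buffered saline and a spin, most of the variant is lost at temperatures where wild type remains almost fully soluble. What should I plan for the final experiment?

My first thought is whether saline could be hiding something. That worry belongs to cases where a suspect variant looks just like wild type in dilute buffer. The yeast-expressed C1-inhibitor variant Arg378Cys can do so while being less heat-stable in 30% Ficoll, for reasons that remain unsettled. Another serpin with an extra cysteine and a clinical history would ordinarily make me add a Ficoll series.

Here, though, the curves would already be far apart in saline, and showing a defect is the whole assignment. I am in no danger of dismissing this variant. Ficoll would double the samples, and no outcome in it could undo the difference in buffer.

The protein is better spent on independent preparations. I'll match the starting concentrations, heat variant and wild type side by side, and choose temperatures that cover both declines. After spinning, I'll express soluble antigen relative to each protein's 4 °C sample. The legend will name the medium and the heating time. I'm going ahead with buffer alone.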